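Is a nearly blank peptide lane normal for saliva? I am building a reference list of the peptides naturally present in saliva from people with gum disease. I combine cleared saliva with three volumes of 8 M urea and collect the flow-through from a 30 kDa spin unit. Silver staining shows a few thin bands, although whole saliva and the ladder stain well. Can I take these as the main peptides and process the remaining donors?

Re-extract one donor's saliva with RapiGest or trifluoroacetic acid (TFA) present before the spin. Set up three tubes, each with 100 µL of saliva and 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4. Keep one as your control, make the second 0.05% in RapiGest, and make the third 0.1% in TFA. After 30 minutes on the bench, filter them identically and load equal volumes in neighbouring lanes.

The reason is that urea on its own can make a peptide-rich fluid look almost empty. Peptides probably stay attached to large proteins or the membrane, though the mechanism is unconfirmed. Your ladder shows that the stain works but says nothing about recovery, and mass spectrometry cannot retrieve material left in the spin unit.

This advice rests on limited evidence from wound fluid, so let your three tubes settle it for saliva. If new bands appear, the buffer was restricting your view. Process the other donors with whichever condition gives the highest unique peptide count by LC-MS/MS, and label your current gel as urea-only recovery.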